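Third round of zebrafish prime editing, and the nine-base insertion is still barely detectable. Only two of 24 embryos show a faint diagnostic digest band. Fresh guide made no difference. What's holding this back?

My best bet is the guide design, since remaking the same sequence wouldn't fix a weak spacer or a poor extension. Next come editor activity and delivery, then a digest that underreports. Digests struggle below a few percent, and in mosaic samples many edited strands end up in uncuttable heteroduplexes with wild type.

Before injecting again, amplicon sequence your existing lysates, including both positives and an uninjected control. Plenty of correct insertion means the digest is the problem. Mostly partial insertions or scaffold additions mean the editor works but the design needs changing. If nearly everything is wild type, inject ordinary Cas9 with a standard guide using the same spacer. Poor cutting means you need another spacer, while good cutting points to the extension or editor. A published pegRNA that works in zebrafish will separate those two.

For the redesign, put the insertion as close to the nick as possible. Compare primer binding sites of about 7, 10 and 13 bases, since long ones can pair with the spacer and inhibit the guide, and start with 10 to 15 bases of homology beyond the insert. Have the edit disrupt the PAM or seed, avoid a C as the first base of the extension, and order chemically protected ends.

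If the control guide also fails, replace the editor and check delivery. Inject about 1 nl of freshly assembled RNP into the cell at the early one-cell stage. Try incubating at 32°C, which often helps, keeping some siblings at 28.5°C to compare survival.

If you're using a nickase editor, I'd also include the nuclease version, PEn. It can be considerably better for short insertions, at the cost of more indels. Pair it with a pegRNA, since a springRNA has no homology arm to align the far junction and tends to give fewer exact insertions. An abasic spacer reduces a springRNA's scaffold additions, but don't count on it to raise yield in embryos. The fallback is Cas9 with a single-stranded oligo donor.

If you want a line and sequencing confirms the exact insertion, raise injected siblings now. Weakly edited founders can still transmit, though you may need to screen dozens.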